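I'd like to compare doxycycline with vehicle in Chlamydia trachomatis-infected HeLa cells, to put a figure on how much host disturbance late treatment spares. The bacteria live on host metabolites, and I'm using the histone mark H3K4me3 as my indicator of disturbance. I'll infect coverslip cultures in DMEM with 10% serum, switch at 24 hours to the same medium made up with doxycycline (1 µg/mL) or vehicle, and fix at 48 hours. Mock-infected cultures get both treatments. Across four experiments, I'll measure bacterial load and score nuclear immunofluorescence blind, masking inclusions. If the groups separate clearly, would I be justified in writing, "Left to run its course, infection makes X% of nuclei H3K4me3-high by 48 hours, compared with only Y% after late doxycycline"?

The sentence requires both a trustworthy score and a vehicle group that represents undisturbed infection. Blind scoring and inclusion masking address observer bias and bacterial signal, while the mock groups reveal baseline staining and direct drug effects. Doxycycline at 1 µg/mL should inhibit bacterial translation well within 24 hours, and bacterial load is being measured.

The vehicle group, however, also receives fresh medium halfway through. Whether that matters depends on how much the cultures consume. For illustration, 200,000 HeLa cells in 0.5 mL might use 1 to 2 µmol of glucose daily, against a supply of about 3 µmol in low-glucose DMEM or 12 µmol in high-glucose DMEM. Daily glutamine use could approach 0.5 µmol out of 1 to 2 µmol. Infection adds demand, especially on the second day, when inclusions are large. The switch therefore restores a substantial share of nutrients, renews serum and removes waste just as metabolic strain should be building.

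This bears directly on H3K4me3. Writing the mark requires methionine-derived S-adenosylmethionine, while erasing it requires α-ketoglutarate and iron and is inhibited by succinate and fumarate. The mark can turn over within hours, so a day is ample time for refeeding to alter X, plausibly by blunting the disturbance. Mock cultures cannot correct for this, because refeeding may matter much more when bacteria are drawing on the same supplies.

Clear separation would thus demonstrate a doxycycline effect in refed cultures, but would not justify “left to run its course.” The size of the discrepancy is unknown, and the percentage is the point of the claim.

To support that wording, add doxycycline or vehicle at 24 hours as a small, equal volume of concentrated stock to the existing medium in all groups, then report X and Y alongside their mock baselines.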